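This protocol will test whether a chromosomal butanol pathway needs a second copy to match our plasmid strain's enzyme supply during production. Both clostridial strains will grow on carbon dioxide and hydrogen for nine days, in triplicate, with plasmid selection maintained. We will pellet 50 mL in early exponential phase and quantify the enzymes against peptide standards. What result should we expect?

**Comments.** The draft compares starting levels in order to make a decision about a long process. Where levels can move in opposite directions, an initial comparison fixes neither the size nor the sign of the eventual gap.

You may well see a near tie, but it could undersell the chromosomal copy. A slight early deficit might prompt months of unnecessary strain construction.

In these bacteria, similar early abundances can give way to a clear difference by stationary phase, with the integrated pathway rising and the plasmid-borne one declining in spite of selection. That pattern is unexplained and rests on little evidence, so check it in your own pair:

1. Track density, pH and products in a pilot to find each strain's plateau.
2. Match pH control and, where resistance permits, antibiotic exposure.
3. Move the harvest to the onset of stationary phase, before density falls, keeping the gas on.
4. Retain the exponential sample only if you can afford both.
5. Judge the need for another copy from the stationary values, letting final titers decide if they disagree.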